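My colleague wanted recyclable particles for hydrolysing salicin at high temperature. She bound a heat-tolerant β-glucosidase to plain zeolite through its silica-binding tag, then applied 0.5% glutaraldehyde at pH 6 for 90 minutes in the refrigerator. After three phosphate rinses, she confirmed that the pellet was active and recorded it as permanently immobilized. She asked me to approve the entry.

Calling this permanent would overlook that perhaps half the enzyme can still be eluted. The tag alone survives phosphate rinses, while dilute, cold glutaraldehyde builds too little protein network on a mineral lacking amines. She should repeat the treatment at 10%, using 40 µL of 25% stock and 60 µL of buffer per 5 mg. That dose is not a proven optimum, so she should challenge fixed and unfixed samples with 1 M betaine, pH 6, and assay input, eluates and pellets. Only the unfixed sample should release activity.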